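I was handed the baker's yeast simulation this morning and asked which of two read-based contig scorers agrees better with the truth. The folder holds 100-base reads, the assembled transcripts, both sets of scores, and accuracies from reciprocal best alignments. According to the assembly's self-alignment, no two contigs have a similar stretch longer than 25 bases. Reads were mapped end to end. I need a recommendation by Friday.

The natural first move is one Spearman correlation per scorer over every matched contig. Is there a reason for me to distrust it? There would be if correct but redundant contigs had surrendered their reads to longer versions and sunk to minimum scores. Then I would report results with and without them. But a 25-base overlap cannot hold a 100-base read, and nothing here is contained in anything else. I will run the two correlations on the full matched set, average tied ranks, and put a paired bootstrap interval on their difference.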